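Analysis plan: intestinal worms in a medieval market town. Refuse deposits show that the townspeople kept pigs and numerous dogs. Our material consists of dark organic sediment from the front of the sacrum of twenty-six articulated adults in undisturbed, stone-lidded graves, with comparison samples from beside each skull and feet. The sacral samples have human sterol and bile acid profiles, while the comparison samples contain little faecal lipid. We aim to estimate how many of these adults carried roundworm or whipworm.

Sediment of this kind forms when the intestines decay and their contents settle into the pelvis. Each sample is thus tied to a known individual by its position. A loose coprolite from a street or yard has no such tie. In a town with dogs, it would need host DNA testing even with a human lipid profile, because that profile can accompany abundant dog DNA and a dog's parasites could be counted as ours.

Our samples all come from within articulated skeletons in closed, undisturbed graves, so we will treat them as human gut contents and proceed without host sequencing.

We will disaggregate a weighed portion of each sample, microsieve it, identify eggs by light microscopy and calculate eggs per gram. Skull and foot samples will receive identical treatment to reveal any background in the grave soil. An adult will count as positive when pelvic eggs clearly exceed that background. For each worm, we will report the positive proportion with a confidence interval, noting that poor preservation can hide infections.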